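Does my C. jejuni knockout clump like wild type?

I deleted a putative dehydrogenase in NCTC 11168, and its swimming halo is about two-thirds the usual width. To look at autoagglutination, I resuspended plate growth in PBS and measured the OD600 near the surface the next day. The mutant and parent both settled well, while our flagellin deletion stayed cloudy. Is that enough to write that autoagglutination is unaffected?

So far you can only say that you saw no difference in PBS. That buffer generally detects complete loss of flagella, which is why your control worked, but a partly impaired mutant can look normal in it. Plain Mueller-Hinton (MH) broth can miss the defect too. The most useful change is to use MH broth with 0.002% Tween-20 and read at 24 hours.

1. Collect overnight growth from MH agar into MH broth. Use the parent, your aflagellate strain and ideally three independent knockout clones, because phase variation can mislead you with just one.
2. Set up three glass tubes per strain, each containing 5 mL at OD600 1.0, including 10 µL of 1% Tween-20. On this first run, make matching sets in PBS and plain broth.
3. Take off the top 1 mL straight away and read it against the matching medium.
4. Let the other 4 mL stand in air at room temperature where nobody will bump the rack.
5. Gently take the top 1 mL at 24 hours for your main result, and sample again at 48 hours.
6. Work out percent autoagglutination as 100 × (initial OD − later OD) / initial OD.

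A partial defect will lie between the settled parent and the cloudy control. The gap may close by 48 hours, which suggests slower clumping. If parent and mutant are both clear at 24 hours, add separate tubes for earlier readings. Once you have chosen conditions, repeat with fresh cultures and report every medium you tested.

Back up the result with complementation, flagellar counts by electron microscopy, and swimming in 0.4% MH agar. Brucella or brain heart infusion agar can hide or even reverse a swimming defect.

The evidence for Tween-20 is narrow, covering one gene and a qualitative media comparison in one background, which is why your own pilot matters. The detergent may weaken adhesion enough to expose rate differences, but that idea is untested.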